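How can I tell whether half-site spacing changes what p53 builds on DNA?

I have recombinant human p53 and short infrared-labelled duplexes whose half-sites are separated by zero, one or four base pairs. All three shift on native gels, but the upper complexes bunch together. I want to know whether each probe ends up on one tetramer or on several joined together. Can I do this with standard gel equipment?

Yes. Fix the complexes gently and follow the DNA's dye on a cold SDS gel. It sounds unpromising given how weakly glutaraldehyde reacts with duplex DNA, but probe stays with the fixed p53 ladder, where you can size what your native gel crowds together.

Per 50 µl, use at most 2.5 µg p53 and 250 ng duplex. After 15 minutes at 25°C, add fresh glutaraldehyde to 0.025% and wait 20 minutes. Mix with SDS loading buffer and leave it unheated. Run a 4–12% MOPS gel at 150 V and 4°C until the 50 kDa marker is three-quarters down. Scan first, then stain.

Find the tetramer at about 260 kDa and the double tetramer 200–250 kDa above it. For each lane, calculate:

R = double-tetramer dye / single-tetramer dye.

Expect roughly 0.6 without a spacer, 0.4 with one base pair, and a quarter or less with four. Even nonspecific DNA lights up the single tetramer, so include it as a differently coloured competitor. Add protein-only and binding-defective controls, and do not treat R as an affinity or an absolute stoichiometry.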